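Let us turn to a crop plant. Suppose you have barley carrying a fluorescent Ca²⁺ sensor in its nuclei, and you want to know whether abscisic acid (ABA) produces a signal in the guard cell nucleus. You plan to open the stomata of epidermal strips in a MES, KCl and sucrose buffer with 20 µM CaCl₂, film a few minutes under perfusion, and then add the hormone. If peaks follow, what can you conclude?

A quick reading would award every peak to ABA, including any the cells would have produced anyway. In perfused Arabidopsis peels, guard cell nuclei show Ca²⁺ fluctuations before any hormone arrives, and those fluctuations depend on the buffer's 20 µM CaCl₂. They also disturb the resting value against which you scale the trace. Opening the stomata in complete buffer and then taking the baseline without added calcium largely prevents them, while fluctuations still follow ABA.

Whether barley does the same is unsettled, so regard its buffer as a possible source of background. Film matched, opened strips for 45 minutes with and without the CaCl₂, giving no hormone, and finish with 100 mM CaCl₂ to show that the sensor works. Two quiet groups would let you keep complete buffer, and two restless groups would point to another source.

The result to plan for, though, is a quieter trace without calcium. On seeing that, open your barley stomata in complete buffer, record five minutes with the CaCl₂ left out, and only then apply ABA.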